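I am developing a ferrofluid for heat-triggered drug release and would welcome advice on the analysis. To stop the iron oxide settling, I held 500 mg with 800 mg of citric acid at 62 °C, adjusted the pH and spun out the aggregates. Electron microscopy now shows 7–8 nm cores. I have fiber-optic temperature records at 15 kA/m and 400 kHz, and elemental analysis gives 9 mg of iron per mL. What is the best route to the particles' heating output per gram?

An iron reading from such a preparation combines surviving cores with the complexes and ultrasmall fragments that warm citric acid etches from them. Your spin leaves all of these in the liquid, but only the cores heat appreciably. Using 9 mg/mL could therefore understate their output about twofold. The share varies with preparation, so measure it instead of simply doubling your answer.

Start by sealing a known volume of the final fluid for magnetometry at 250 K, sweeping to about 5 T. Correct for the holder and water, then project the linear high-field segment back to zero field to obtain the spontaneous moment, m₀. Your magnetic oxide concentration is c = m₀/(σ × aliquot volume). Choose σ near 50 A·m²/kg, since the bulk value is too high for these cores.

Next, multiply sample heat capacity by the warming rate, corrected for background and losses. Divide that power by c × heated volume, in grams.

Finally, use your elemental analysis to calculate F = 0.70c/(9 mg/mL), the magnetic share of the iron. The same check on a citrate-free dispersion, using its own iron content, should give about one. Quote F, your field settings, and σ with its uncertainty.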